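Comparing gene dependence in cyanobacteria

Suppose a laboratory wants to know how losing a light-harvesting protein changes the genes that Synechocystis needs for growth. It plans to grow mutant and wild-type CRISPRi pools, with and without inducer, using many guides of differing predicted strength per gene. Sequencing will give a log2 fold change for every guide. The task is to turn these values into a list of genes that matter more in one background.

The conventional summary is the area between a gene's two curves of fitness against guide strength. It has a known blind spot in Mycobacterium tuberculosis. There, certain genes are so sensitive that weak and strong guides deplete alike, and area can fail to register that a mutant is more sensitive still. Comparing the curves at their weak end calls additional genes. That gain is not assured in a cyanobacterium, but calculating both scores is a sensible default.

Begin with equal generations and strengths s scaled from 0 to 1. For each gene in each background, obtain a Bayesian fit of

f(s) = B/(1 + exp(−H(s − M))),

in which B is the depletion plateau, H the steepness and M the midpoint. The treatment of the intercept matters most. A guide rated zero still targets its gene and may repress it, so f(0) must remain free and M must be able to fall below zero. Level, severely depleted curves stay in the dataset.

Next calculate both area and f_mutant(0) − f_wild-type(0). Wherever either 95% posterior interval excludes zero, list the gene as a candidate and record the score responsible.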